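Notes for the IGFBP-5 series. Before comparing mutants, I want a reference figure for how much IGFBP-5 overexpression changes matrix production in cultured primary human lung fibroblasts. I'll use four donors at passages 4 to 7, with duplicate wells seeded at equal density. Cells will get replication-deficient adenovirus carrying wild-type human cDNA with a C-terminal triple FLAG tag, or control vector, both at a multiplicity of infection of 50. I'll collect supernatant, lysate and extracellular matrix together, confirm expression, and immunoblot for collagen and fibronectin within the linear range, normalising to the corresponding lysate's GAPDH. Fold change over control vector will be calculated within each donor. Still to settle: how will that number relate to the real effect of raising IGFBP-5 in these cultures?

The chain begins with delivery. Both arms receive the same adenoviral dose, so responses to the vector are largely shared, and comparison within each donor removes baseline differences in matrix production.

The expressed IGFBP-5 is then folded and secreted, after which it can remain soluble, bind matrix or be cleaved. The triple FLAG tag could conceivably interfere, since the C-terminal domain contributes to matrix binding. To erase the response, however, it would have to disable most of an abundantly expressed protein. A short, flexible terminal tag leaves the internal heparin-binding sequence and the N-terminal IGF-binding site intact, making that unlikely. Full-length protein in the medium and matrix on the planned expression blots would give further reassurance.

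Collagen and fibronectin next pass from cell to medium to deposited matrix. Sampling only one compartment could confuse redistribution with production, but all three are collected here. Some collagen is degraded, some stays inside cells if ascorbate is scarce, and some becomes crosslinked and resists extraction. These losses distort the ratio only if their proportions differ between arms. In a short culture with the same ascorbate-containing medium and thorough denaturing extraction, the difference should be modest.

Finally, each band is divided by GAPDH from the corresponding lysate, which adjusts for the cells that produced it. A spurious twofold increase would require GAPDH per cell to halve, which is unlikely and would probably be evident against total lysate protein. Working within the linear range preserves the ratio at detection.

The fold change should therefore be a fair, semi-quantitative estimate of the real effect of IGFBP-5 overexpression in these cultures, most likely an increase in collagen and fibronectin. Reported separately for each fraction, it describes net accumulation at that expression level and harvest time, and is a suitable reference for identically tagged mutants expressed at comparable levels.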